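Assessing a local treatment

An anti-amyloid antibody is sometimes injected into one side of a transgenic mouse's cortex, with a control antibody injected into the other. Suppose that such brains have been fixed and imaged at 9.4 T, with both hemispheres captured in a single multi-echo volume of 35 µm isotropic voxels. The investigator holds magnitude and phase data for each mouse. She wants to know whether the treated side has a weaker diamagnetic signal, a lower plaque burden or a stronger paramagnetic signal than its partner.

Before interpreting such a contrast, ask whether its two sides were sampled alike. In fixed amyloid-bearing cortex, DECOMPOSE-QSM returns more paramagnetic susceptibility (PCS) and less diamagnetic magnitude (|DCS|) from coarse voxels than from fine ones, which matters whenever scans of different resolution are compared. In this design, treated and control tissue lie in the same image and share one voxel size. The ordinary paired analysis is therefore appropriate, and no resampling is needed.

Begin by denoising the complex data and removing late echoes dominated by noise. Echo times of about 3–15 ms are workable at this field. Process each brain as a whole through phase unwrapping, background removal, inversion of each echo and decomposition. Add PCS to signed DCS and see that the sum is close to the echo-averaged susceptibility. Agreement shows consistency only, since an incorrect split can have the correct sum.

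Next, with the treatment side concealed, draw mirror-image cortical regions around the two injection sites. Leave out vessels, bubbles and the needle tracks, where blood products can dominate the signal. In each region, measure net susceptibility, PCS and |DCS|, and calculate the diamagnetic fraction as |DCS|/(|DCS|+PCS).

Then segment plaques on the DCS map, verify a sample by hand, and divide plaque volume by region volume to obtain loading. Keep any averages over plaques apart from averages over the whole region. The smallest deposits will go unseen on both sides.

Finally, subtract the control value from the treated value in each mouse. Report the mean difference and its confidence interval, using a paired test with the mouse as the unit. A consistent difference can be read as a real difference between the hemispheres. Amyloid and ferritin stains then help to identify what changed, because other substances also contribute to each component.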